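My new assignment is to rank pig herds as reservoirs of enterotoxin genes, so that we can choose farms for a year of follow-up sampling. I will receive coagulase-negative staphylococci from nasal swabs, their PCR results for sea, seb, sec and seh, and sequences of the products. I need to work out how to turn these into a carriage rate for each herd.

A band appears whenever enough template reaches the tube, whether or not every cell contains it. Coagulase-negative staphylococci from pig noses can give faint, correctly sequenced enterotoxin bands with the target a thousand to millions of times below a carrier's level. Restreaking will not rescue my ranking, since some traces remain after five colony passages. Counting bands could send us to a farm with hardly any carriers among its isolates.

So I need copies per genome first. For each positive, I will run duplicate qPCRs for the target and single-copy tufA on 100 ng of fresh DNA. Plates will include a verified carrier, a noncarrier, an extraction blank and water. Target signal in a negative means cleaning up and repeating.

Provided tufA amplifies normally, I will calculate target Cq minus tufA Cq and subtract the same difference for the carrier. Values near or below zero count. Values around ten or higher, and undetectable targets, do not. Anything between gets retested from several single colonies.

I will rank herds by confirmed carriers divided by isolates screened, and choose farms from that list.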